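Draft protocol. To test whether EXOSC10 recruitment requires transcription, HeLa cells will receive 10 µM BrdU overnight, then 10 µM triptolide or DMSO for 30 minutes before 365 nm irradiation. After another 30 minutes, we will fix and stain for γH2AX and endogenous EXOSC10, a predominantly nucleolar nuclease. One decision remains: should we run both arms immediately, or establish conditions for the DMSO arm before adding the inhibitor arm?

Comments. The reference measurement depends on seeing a protein away from its main residence. Wherever one location holds most of the signal, modest accumulations elsewhere escape notice, probably in part because so little protein is free. An inhibitor cannot visibly remove what the control barely shows.

With DMSO alone, nucleoli will dominate and EXOSC10 stripes will be hard to see. Both arms could look negative, concealing a real effect of triptolide. Establish the control first, with EXOSC10 released into the nucleoplasm, as follows.

1. Give the control vehicle plus 40 nM actinomycin D, starting the actinomycin D one hour before irradiation and maintaining it in the imaging medium.
2. Keep to that dose, which favours inhibition of RNA polymerase I. An hour at 8 µM also inhibits polymerase II and impairs recruitment, so it belongs only in a test arm.
3. In unirradiated cells, confirm that nucleolar staining falls, nucleoplasmic staining rises and nucleoplasmic ethynyl uridine incorporation continues. Check background γH2AX too.
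4. Add the triptolide arm with the same 40 nM pretreatment, confirm equivalent release, and compare the percentages of γH2AX stripes containing EXOSC10.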